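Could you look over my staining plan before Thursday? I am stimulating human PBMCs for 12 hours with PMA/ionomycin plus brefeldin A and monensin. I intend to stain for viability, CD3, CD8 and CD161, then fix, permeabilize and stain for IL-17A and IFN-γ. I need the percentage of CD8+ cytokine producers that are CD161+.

Move CD161 into your cytokine mix. That stimulation takes much of it off the surface, apparently by internalization, so your current order would undercount CD161+ producers.

After staining for viability, CD3 and CD8, fix and permeabilize with Foxp3/transcription factor buffers and block Fc receptors. Add clone DX12 with both cytokine antibodies in permeabilization buffer for 30 minutes at 4°C, then wash twice in that buffer. Report surface and intracellular CD161 combined. Full recovery is unproven, so compare both orders on stimulated and resting cells from a few donors.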